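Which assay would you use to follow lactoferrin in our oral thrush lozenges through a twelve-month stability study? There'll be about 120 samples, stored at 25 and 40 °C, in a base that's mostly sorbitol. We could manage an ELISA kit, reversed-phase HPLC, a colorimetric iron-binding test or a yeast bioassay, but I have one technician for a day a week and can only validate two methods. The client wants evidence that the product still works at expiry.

I'd validate reversed-phase HPLC and the yeast bioassay. HPLC measures content precisely with little hands-on time, but can miss unfolding, so you need the bioassay to show that the lozenges still work.

- Run HPLC on all samples, pulling at 0, 3, 6, 9 and 12 months for 25 °C and 1, 3 and 6 months for 40 °C. Start with a 300 Å C4 column, a water and acetonitrile gradient containing 0.1% TFA, and detection at 280 nm.
- Limit the bioassay to three replicates per batch at 0, 6 and 12 months, plus the final 40 °C pull. Use Candida albicans broth microdilution in MOPS-buffered RPMI for 24 hours at 35 °C, reporting potency against reference aliquots of the same lactoferrin lot kept at minus 80 °C.
- Validate both with placebo, spiked placebo and heat-damaged lozenges to show that they recover the protein and detect deterioration. Match sorbitol across the bioassay wells.

ELISA is the better content assay only if the dose is too low for HPLC. If the bioassay proves too variable, add replicates before falling back on iron binding, which can't establish potency alone. Lactoferrins with similar binding capacity can differ widely against yeast, possibly because some contain more antifungal fragments, so record any HPLC fragment peaks too.

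Agree the potency limit with the client before starting, and store the lozenges in their final packaging, since sorbitol takes up moisture. Freeze spares at every pull so that a failed run doesn't cost you a time point.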